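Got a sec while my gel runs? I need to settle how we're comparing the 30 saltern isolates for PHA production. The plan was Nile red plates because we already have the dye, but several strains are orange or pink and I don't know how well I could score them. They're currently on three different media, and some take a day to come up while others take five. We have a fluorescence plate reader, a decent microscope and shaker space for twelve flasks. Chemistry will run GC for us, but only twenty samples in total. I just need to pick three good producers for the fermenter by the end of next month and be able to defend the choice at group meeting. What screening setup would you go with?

I'd keep the Nile red, but use it on liquid cultures to make a shortlist, then let GC pick the winners. Colony fluorescence is too dependent on pigment and age to rank these strains.

In week one, try all 30 in a common saline base, at two salinities if needed. Start with 1% glucose, 0.5 g/L yeast extract and 0.2 g/L ammonium chloride, buffered near pH 7.2, so nitrogen runs out before carbon. Substitute your fermenter feedstock if you've chosen it. Include 8% NaCl for any likely Halomonas now on marine medium, since they may need more NaCl in a different base. Any that refuse can have a low-nitrogen version of their own medium.

Over the next two weeks, screen triplicates in a deep-well plate with a breathable seal, or in racked tubes. Start the slow precultures early, and sample each strain at early stationary phase and two days later. Wash in matching saline, adjust to OD600 0.3, and stain with 1 µg/mL Nile red for 30 minutes in the dark. Read in black plates at around 535 nm excitation and 605 nm emission, subtracting unstained cells for each strain and the dye background. Include a known producer if you have one.

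Subtraction won't correct for pigment quenching or poor dye uptake, so check for granules under the microscope too. A pink strain packed with granules makes the shortlist even with a weak signal. If the reader results are erratic, shortlist by microscopy alone.

Then grow the best six in duplicate, filling your twelve flasks, and send 10 to 20 mg of freeze-dried biomass from each for GC. Spend six more samples on an independent repeat of the top three, leaving two spare. Book chemistry now, and ask whether standards count towards your twenty.

Choose on PHA in g/L, with percentage of dry weight and time to harvest alongside, since a strain that is full of polymer but barely grows will disappoint in the fermenter. Residual salt inflates dry weight, so rinse pellets with isotonic ammonium formate. Plain water can lyse them, especially any haloarchaea among your pink ones.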